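Removing one known activity from a control does not make it inert, and whatever activity remains gets subtracted from your result. Fly researchers silence neurons with tetanus toxin and use a disabled version for comparison. That version can also dull behaviour, possibly through indirect toxicity, so the total impairment is underestimated unless toxin-free animals are included.

Exercise.

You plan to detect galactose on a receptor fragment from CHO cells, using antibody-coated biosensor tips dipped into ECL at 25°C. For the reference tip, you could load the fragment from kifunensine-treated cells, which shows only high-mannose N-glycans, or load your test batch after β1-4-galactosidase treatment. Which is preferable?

Solution. The high-mannose fragment resembles the disabled toxin: it lacks the recognised feature, but may act in another way. Any ECL it binds would be deducted from the test trace, and real galactose could be missed.

On arrays, yeast protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, even exceeding galactosylated protein for ECL and GSL-1. Mannose is only the suspected cause and reports conflict, so for mammalian material on a biosensor, this is something to check.

Prefer the digested batch, after verifying galactose removal independently. Load equal amounts of digested, mock-digested and high-mannose fragment, and include an antibody-only tip. The digested trace should lie near the antibody-only trace, and needs investigating if it doesn't. Assign galactose from the signal lost on digestion, and use the high-mannose fragment as a reference only if it measures negative.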